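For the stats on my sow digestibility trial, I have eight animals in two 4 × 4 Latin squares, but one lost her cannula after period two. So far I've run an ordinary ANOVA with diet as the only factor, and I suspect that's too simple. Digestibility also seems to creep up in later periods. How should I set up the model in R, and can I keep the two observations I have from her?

Yes, keep her two observations, provided the cannula was working and she was healthy and eating normally at the time. A mixed model handles the missing periods. Fit diet and period as fixed effects, which accounts for the upward creep, and sow as random:

```r
library(lmerTest)
library(emmeans)
v <- c("sow", "diet", "period", "square")
d[v] <- lapply(d[v], factor)
m <- lmer(dig ~ diet + period + square + (1|sow), data = d)
anova(m, ddf = "Kenward-Roger")
emmeans(m, pairwise ~ diet)
plot(m)
qqnorm(resid(m))
```

Install pbkrtest too, and number the sows 1 to 8 so that R doesn't merge animals across squares.

- If the squares ran at different times, replace period with square:period.
- If the diets are graded levels, use linear and quadratic contrasts instead of pairwise tests.
- A singular fit usually means that sow variance is estimated at zero, and you can leave the term in.
- If you suspect carryover, try adding previous diet, although eight sows give that test little power.

Report the estimated marginal means with their standard errors, because raw means are no longer balanced for sow and period. Finally, rerun without her and state whether the conclusions change.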